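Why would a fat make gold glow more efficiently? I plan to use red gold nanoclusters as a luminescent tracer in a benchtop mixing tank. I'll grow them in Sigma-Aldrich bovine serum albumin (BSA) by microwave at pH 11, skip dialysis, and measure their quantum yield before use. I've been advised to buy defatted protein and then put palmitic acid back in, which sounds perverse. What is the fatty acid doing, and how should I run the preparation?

**Best answer:** In this synthesis, six palmitic acid molecules per defatted BSA molecule raise the quantum yield by about a quarter. Why they do so is unsettled.

Albumin binds long-chain fatty acids in hydrophobic pockets and is stabilized by them, so one possibility is that the clusters end up in stiffer or less polar surroundings. Another is that the ethanol carrying the fatty acid, or palmitate behaving as a surfactant, changes how many clusters mature into emitters. The addition works in your recipe whichever is true, and using defatted protein alone because it sounds cleanest forfeits the gain.

Buying a cruder albumin with its fat left in is no shortcut. Among non-defatted products, ≥96% BSA gives roughly 30% lower quantum yield than ≥98%, owing to an unidentified component. Non-defatted ≥98% is the one to choose for use straight from the bottle.

For the highest yield, proceed as follows.

1. Make your aqueous solutions in deoxygenated deionized water, with defatted ≥98% BSA at 40 mg/mL. Separately, dissolve palmitic acid in ethanol at 15 mg/mL.
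2. Add 62 µL of the ethanol stock to 1 mL of the BSA. That supplies six molar equivalents.
3. Add 1 mL of 10 mM chloroauric acid and stir vigorously for 90 seconds.
4. Add 0.2 mL of 1 M sodium hydroxide and stir for another 90 seconds.
5. Microwave at 150 W for 10 seconds, leave for 20 minutes at room temperature, and store at 4 °C.
6. On day four, dilute to 1 mg/mL protein, excite at 280 nm, and measure the 650 nm band against tryptophan, whose quantum yield is 0.12.

The palmitic acid works equally well immediately after synthesis, so pick the more convenient moment. For your tracer, order the defatted ≥98% grade and give every 40 mg its 62 µL.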